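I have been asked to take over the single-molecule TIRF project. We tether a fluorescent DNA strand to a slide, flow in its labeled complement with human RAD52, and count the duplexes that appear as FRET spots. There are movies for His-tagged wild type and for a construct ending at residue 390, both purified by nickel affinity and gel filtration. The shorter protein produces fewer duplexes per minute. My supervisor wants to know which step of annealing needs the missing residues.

Although I see individual DNA molecules, my count still sums over whatever protein assemblies enter the chamber. RAD52 can contain open and closed rings, and trimming the C terminus can favor closure. Closed rings can anneal poorly, fail to respond to RPA and bind ssDNA around ten times more weakly. Fewer spots might just mean fewer open rings.

Gels, intact mass and CD cannot reveal this, and I cannot trust our sizing column to have separated the forms. Mixtures do not turn up in every lab, so I need to examine our own stocks.

1. I will load each onto Resource S in 25 mM HEPES pH 7.0 with reductant and elute from 0.2 to 0.6 M NaCl, expecting open rings first.
2. I will identify the peaks from EM class averages, since both tag and truncation affect charge. Mass photometry cannot tell whether a ring is open.
3. Only if both forms appear will I fit two Gaussians and report the open fraction, A₁σ₁/(A₁σ₁ + A₂σ₂), from heights A and widths σ.
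4. To collect clean pools, I will hold the salt at the first peak for five column volumes, resume the gradient, and gel-filter each pool separately. I will rerun stored material before imaging.
5. I will match forms, ideally open against open, and ring concentrations, allowing ten subunits per open ring and eleven per closed. At chamber dilutions these values are nominal, because smaller species may outnumber rings.
6. I will record annealing in magnesium buffer with and without RPA, using strands near 70 nucleotides because 40-mers miss the stimulation. Starting around 0.3 nM free strand and RPA, I will titrate from below one ring per strand, since excess RAD52 inhibits.

If the rates converge, the residues probably control opening. A remaining gap would suggest a further role and call for a direct binding test. Both could be true. Closed rings may also come from overexpression, so I will claim no cellular function from the ratio.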